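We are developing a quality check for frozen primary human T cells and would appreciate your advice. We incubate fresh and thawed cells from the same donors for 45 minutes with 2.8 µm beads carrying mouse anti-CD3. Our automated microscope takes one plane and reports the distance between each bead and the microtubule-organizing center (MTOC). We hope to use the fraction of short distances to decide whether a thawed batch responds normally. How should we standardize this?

Short distances can arise in two ways. A cell may move its MTOC toward a bead on its surface, or it may pull the bead inside, where it can lie near the MTOC anyway. Jurkat cells can engulf anti-CD3 beads efficiently, which is why they are best assayed on a flat surface. Primary cells can wrap or engulf beads of your size within minutes, so your score could partly reflect uptake.

Settle that first.

1. Stimulate new fresh and thawed samples for 15 minutes, then fix. Include 45 minutes to assess your existing protocol.
2. Before permeabilization, apply fluorescent anti-mouse IgG. Fully enclosed beads will remain unstained.
3. Permeabilize, stain with phalloidin and rabbit anti-tubulin, and take z-stacks. Record the proportion of beads engulfed or deeply wrapped in each condition.
4. If uptake is rare, score only confirmed external beads at 15 minutes. The usual criterion is under 4 µm from the bead's center. That allows 1.75 µm from a 4.5 µm bead's surface but 2.6 µm from yours, so check it against non-activating contacts.

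If uptake is common, discarding those cells could leave an unrepresentative sample. Change the assay instead.

5. Treat glass chambers for one hour at 37°C with 25 µg/ml anti-mouse IgG.
6. Chill cells on ice for 20 minutes with 1 µg/ml mouse anti-CD3.
7. Let them contact the glass for 15 minutes at 37°C, fix in warm 4% paraformaldehyde and stain as in step 3.
8. Capture random fields at about 0.2 µm intervals in z. Assess every cell, at least 70 per condition, accepting MTOCs that both side views show centered at the surface.
9. Derive any cutoff from cells on non-activating adhesive glass, and report MTOC height over cell height to account for spreading.

Reported uptake varies between labs, and neither the scoring bias nor the influence of bead size has been measured. Recheck whenever your beads or timing change.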